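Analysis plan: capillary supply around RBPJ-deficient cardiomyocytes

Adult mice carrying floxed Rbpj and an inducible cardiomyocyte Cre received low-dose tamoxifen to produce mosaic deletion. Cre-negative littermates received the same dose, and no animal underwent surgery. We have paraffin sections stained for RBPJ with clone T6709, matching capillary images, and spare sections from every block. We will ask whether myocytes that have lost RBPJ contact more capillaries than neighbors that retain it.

The natural first move is to label each unstained myocyte as deleted and start counting vessels. However, T6709 staining follows Notch activation and is nearly absent from resting adult heart. Many intact cells would enter the deleted group, diluting any capillary difference.

We will therefore classify cells on spare sections stained for total RBPJ with rabbit monoclonal D10A4. After pH 9 heat retrieval and blocking in 5% BSA, sections will receive D10A4, initially at 1:300, and mouse anti-α-actinin overnight at 4°C. Secondaries, wheat germ agglutinin, DAPI and a compatible capillary label will complete the panel.

Classification will proceed only if Cre-negative myocytes and non-myocytes in mosaic hearts show clear nuclear signal. We will estimate overall loss as 1 − (positive myocyte fraction in mosaics ÷ positive myocyte fraction in controls). We will then compare capillary contacts between positive and negative myocytes within each mouse, scoring only cells with a visible nucleus.

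Because laboratories report mixed experience with these clones, we will first compare both on adjacent control sections using our fluorescence protocol.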